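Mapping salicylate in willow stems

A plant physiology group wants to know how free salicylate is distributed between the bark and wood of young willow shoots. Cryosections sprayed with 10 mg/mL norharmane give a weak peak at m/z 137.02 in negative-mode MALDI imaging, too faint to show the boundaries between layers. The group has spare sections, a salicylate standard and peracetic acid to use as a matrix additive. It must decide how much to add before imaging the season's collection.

A broad dilution series is a poor guide here, because the useful range can fit between two steps. On animal tissue, expect roughly double the signal near 5 mM, little change at 1 mM, and a net loss by 10 mM, far below the matrix's own molarity. The response follows the coating: crystals are small and uniform near the optimum, but coarse and uneven with excess additive. Evidence is limited, and the best level for willow must be found directly.

Dry equal droplets of 1 mM salicylate onto stem sections in triplicate, covering both bark and wood. Glass is no substitute, since crystals grow differently there. Spray matrix containing 0, 2, 3.5, 5 or 7 mM peracetic acid. For each tissue, divide mean spot intensity by that under plain matrix. Avoid normalizing to deuterated salicylate, which would cancel the shared enhancement.

Next, examine the crystals on each section by polarized light or electron microscopy. Select a fine, even coating whose gain exceeds replicate variation, preferring the lower concentration in a tie. Finally, check for analyte spreading and confirm fragmentation from m/z 137.02 to 93.03.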